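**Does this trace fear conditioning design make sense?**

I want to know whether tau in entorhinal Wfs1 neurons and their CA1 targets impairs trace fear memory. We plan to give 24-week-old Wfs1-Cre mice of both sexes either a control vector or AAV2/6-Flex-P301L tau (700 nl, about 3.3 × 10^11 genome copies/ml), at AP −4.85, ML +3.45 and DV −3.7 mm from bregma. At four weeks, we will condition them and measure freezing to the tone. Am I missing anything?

**Best answer:** Your DV of −3.7 stands out. At that depth, tau travels to the dentate gyrus even in Wfs1-Cre mice, and CA1 gets weaker labeling. A freezing deficit could then reflect dentate involvement, while normal freezing could reflect too little tau in CA1. Change to −3.3, which strongly favors CA1 over the dentate, and keep your other settings.

Before the behavioral cohort, compare the depths in a handful of mice with a reporter. Stain for HT7, Wfs1 and reelin at week four. Add in situ hybridization for human MAPT, as CA1 pyramidal cells express Cre and can make tau directly from the vector. With the shallower injection, expect transcript in about a twentieth of tau-positive CA1 cells. Provided the injection site hybridizes clearly, that supports most having received their tau by transfer.

Even at −3.3, tau also appears in the subiculum, cortex and thalamus, so a memory deficit would not implicate CA1 alone. If the pilot shows good CA1 labeling, little dentate signal and few CA1 cells with transcript, run the behavior at −3.3.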